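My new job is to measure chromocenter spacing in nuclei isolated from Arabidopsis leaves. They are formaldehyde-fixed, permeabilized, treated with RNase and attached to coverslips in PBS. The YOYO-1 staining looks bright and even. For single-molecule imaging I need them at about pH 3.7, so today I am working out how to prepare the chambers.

Most people would simply swap in dilute acid. However, that can cost fixed nuclei roughly 40% of their volume in ten minutes, even without salt, pulling my chromocenters together. Slow acidification distorts much less and gives better localizations. I will therefore seal the nuclei in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, then wait three to five hours while tracking pH in a spare chamber. The shrinkage estimate comes from limited human cell data, so I will compare confocal volumes of my nuclei before and afterward.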